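A tracer injected into a descending pathway is meant to pick out the cortical neurons that send axons down it. In young mice, small injections pass over the earliest-born group. Call everything unstained a forebrain-projecting cell, and you can get the birth order of the two classes backwards.

Now take a mouse heart just after an infarct. A fluorescent reporter should flag activated fibroblasts, but most are still dark, probably because it runs behind the activation protein. In both cases, members that the tool never reached are mistaken for nonmembers.

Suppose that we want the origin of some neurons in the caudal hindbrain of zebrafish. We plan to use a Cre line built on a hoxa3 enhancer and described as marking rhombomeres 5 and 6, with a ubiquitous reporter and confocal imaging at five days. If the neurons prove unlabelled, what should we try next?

You may want to move on to rhombomere 7. But our enhancer stands where the tracer stood, and these neurons could be its overlooked cohort, in which case we would be abandoning the right segment. Imaging later, which can help in the heart, won't repair a gap in territory.

There is a precedent. In mice, TgHoxa3-Cre is called an r5/r6 driver but misses caudal r6, while MafB-Cre covers that whole segment. Comparing both with Egr2-Cre, which marks r3 and r5, separates r5, rostral r6 and caudal r6.

For our fish, this is only a suspicion. So stain reporter embryos for egr2b to locate r5, and for mafba to outline r5 and r6, while those stripes are present. Score recombination cell by cell to the caudal edge. Full coverage should leave no unlabelled band there. If there is one, retrace the neurons with a driver verified to fill it.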